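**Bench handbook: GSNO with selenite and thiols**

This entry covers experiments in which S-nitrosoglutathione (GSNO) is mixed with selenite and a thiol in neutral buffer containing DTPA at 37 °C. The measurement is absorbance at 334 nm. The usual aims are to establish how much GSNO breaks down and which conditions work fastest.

1. **Scan GSNO, add selenite and then thiol, and take spectra at 30-second intervals for 30 minutes.** Cysteine with 10 µM selenite can finish in about five minutes. Other thiols are slower, so establish their timing separately.
2. **Graph A334 − A500 and raw A480.** From roughly 10 µM selenite, secondary products can raise both. The resulting plateau can make complete breakdown appear about half complete.
3. **Calculate extent from the lowest point, using (A_start − A_min)/A_start, and record its time.** This step matters most. Any rebound makes the value a lower bound because product growth may overlap GSNO loss.
4. **Look for a surviving 334 nm band.** Slow or thiol-poor mixtures can be truly incomplete.
5. **Rank conditions by b, fitting c + a·exp(−bt) to the fall alone.** Extent stops distinguishing doses once they all reach completion.
6. **Run controls lacking GSNO or selenite.** These reveal product absorbance and background decay, respectively. The first may not be subtractable, since GSNO may affect product formation.
7. **Adopt an endpoint only after a time course excludes interference.** A stable reading alone does not establish that.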